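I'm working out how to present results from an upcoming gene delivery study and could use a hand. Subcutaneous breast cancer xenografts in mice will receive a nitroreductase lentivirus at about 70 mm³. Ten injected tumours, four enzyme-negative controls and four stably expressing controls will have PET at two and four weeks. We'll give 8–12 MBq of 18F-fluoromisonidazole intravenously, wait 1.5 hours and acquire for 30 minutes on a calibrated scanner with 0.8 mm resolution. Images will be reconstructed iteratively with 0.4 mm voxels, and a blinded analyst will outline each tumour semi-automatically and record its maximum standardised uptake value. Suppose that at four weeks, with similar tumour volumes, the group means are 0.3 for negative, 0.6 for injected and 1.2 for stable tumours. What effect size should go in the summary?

Nitroreductase traps fluoromisonidazole in expressing cells, adding to background uptake from hypoxia and unbound tracer. Your similarly sized negative tumours estimate that background, so subtract their mean. SUVmax captures the hottest voxel, which makes this a comparison of peak uptake and does not give the fraction of cells transduced.

For the summary, report that **the vector increased mean SUVmax by 0.3 at four weeks, from 0.3 to 0.6, a twofold rise over negative controls**. That is about one third of the background-corrected signal in stable tumours, calculated as (0.6 − 0.3)/(1.2 − 0.3). Include the group sizes and a 95% confidence interval for the difference.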